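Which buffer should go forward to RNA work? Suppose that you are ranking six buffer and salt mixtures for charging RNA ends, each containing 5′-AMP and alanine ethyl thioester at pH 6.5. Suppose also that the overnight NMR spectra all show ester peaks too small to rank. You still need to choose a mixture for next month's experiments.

Change the substrate first. AMP's phosphate monoester suppresses diol acylation, a penalty that RNA's diesters escape. If the likeliest explanation holds, its charge makes the diol harder to deprotonate.

Repeat the screen with 20 mM unprotected adenosine, which scarcely reacts at its 5′-hydroxyl, and 200 mM thioester, reading spectra at 18–24 hours. Outcomes vary among laboratories, so include separate AMP and short-duplex reactions at a confirmed pH of 6.5, repeating these for any mixture containing magnesium. Choose your buffer on adenosine where its yields and sites track the duplex, and on the duplex otherwise.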